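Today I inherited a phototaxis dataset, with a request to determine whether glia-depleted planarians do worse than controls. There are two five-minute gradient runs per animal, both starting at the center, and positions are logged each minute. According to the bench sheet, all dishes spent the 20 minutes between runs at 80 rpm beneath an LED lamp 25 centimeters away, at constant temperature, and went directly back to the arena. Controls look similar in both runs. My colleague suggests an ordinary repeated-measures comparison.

I should go ahead with the suggested comparison. I would ask for new recordings if these worms had only been tested rested or briefly startled, because glial loss can have little visible effect until stimulation has been sustained. The bench sheet settles that concern. Both groups had a long spell of light and shaking just before their second run, and the controls tolerated it.

I will code darker positions as higher and fit group, run, minute and the group-by-run interaction, accounting for animal and batch. Time zero comes out, while worms that never reached darkness stay in. The interaction gives me the second-run minus first-run difference for depleted worms, less the same difference for controls. If it is negative, the depleted worms deteriorated more. Plotting each minute will help me see whether they were late or never got there.

I will report the estimate with its confidence interval, whatever its size. If it is small, I have no reason to blame an undemanding assay or to request harsher handling.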